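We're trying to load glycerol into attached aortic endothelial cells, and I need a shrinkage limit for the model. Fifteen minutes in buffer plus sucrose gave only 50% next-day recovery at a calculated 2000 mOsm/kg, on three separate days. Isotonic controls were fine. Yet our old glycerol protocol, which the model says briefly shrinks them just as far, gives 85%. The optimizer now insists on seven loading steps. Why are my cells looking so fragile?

Your cells are probably normal, and the sucrose test is harsher than glycerol loading. Shrinkage injury builds with time. Sucrose holds cells at minimum volume for all 15 minutes, whereas glycerol enters and lets them reswell, so your limit is probably too strict for a brief dip. Sucrose can also damage attached endothelial cells more than NaCl at the same nominal osmolality, so the loss may not all be due to shrinkage. This doesn't hold in every lab, so check it in your cells.

Next, check the solution. Concentrated sucrose is markedly nonideal, and treating molarity as molality adds further error, so your calculated 2000 could be much higher. Measure it undiluted by vapour pressure osmometry, or use published osmolality tables. The abrupt return to isotonic buffer may also hurt, and the model may overstate glycerol shrinkage if its permeabilities came from suspended cells or another temperature.

One experiment should separate most of this. Expose cells to sucrose and NaCl side by side in the same buffer, at verified 1000, 1500 and 2000 mOsm/kg for 1, 2, 5 and 15 minutes at your loading temperature. Add a 15 minute set with stepwise return, isotonic controls with matching washes, and your old glycerol protocol. Good recovery after short exposures implicates duration, while rescue by stepwise return implicates rehydration. A gap between sucrose and NaCl suggests an effect beyond shrinkage.

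Set the limit from the exposure closest to the modelled dip, using the smallest volume that gives acceptable recovery in both solutes. Meanwhile, use the old protocol's predicted minimum as your constraint, since it already delivers 85%. Test the resulting schedule against the old one, including glycerol removal, before accepting seven steps.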